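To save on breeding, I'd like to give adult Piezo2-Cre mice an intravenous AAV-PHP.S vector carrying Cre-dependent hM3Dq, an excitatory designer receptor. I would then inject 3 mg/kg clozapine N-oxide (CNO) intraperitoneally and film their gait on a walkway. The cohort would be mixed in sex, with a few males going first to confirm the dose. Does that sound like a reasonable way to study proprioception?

Tolerance in males says little about females when hM3Dq is widespread in Piezo2 cells. In young adult Piezo2-Cre × RC::L-hM3Dq mice, 1–3 mg/kg CNO kills only the females, and even doses just above roughly 0.01 mg/kg make them struggle to breathe. Your intravenous vector could reach the responsible cells and do the same.

Before filming, run an approved dose escalation in each sex, with humane endpoints and a Cre-negative control. Treat mice individually, starting well beneath 0.01 mg/kg and monitoring respiration. At any labored breathing, stop, try muscle-restricted delivery and repeat the pilot. Otherwise, climb stepwise and use a tolerated dose that proves effective.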